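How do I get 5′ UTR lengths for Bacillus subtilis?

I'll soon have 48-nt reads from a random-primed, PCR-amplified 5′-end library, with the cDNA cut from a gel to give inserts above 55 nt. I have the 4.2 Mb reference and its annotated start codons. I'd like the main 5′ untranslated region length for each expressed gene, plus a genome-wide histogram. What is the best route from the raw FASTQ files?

Most people would align the whole reads, pick the tallest upstream peak and measure to the start codon. The trouble is that a gel cut does not guarantee long inserts. A short insert gives a read ending in adapter, which fails full-length alignment. If a gene's main start yields mostly short inserts, you could choose a minor peak and get the wrong UTR.

In similar E. coli libraries, around half the reads can contain adapter. That estimate has only one data set behind it and may not carry over to Bacillus, so begin with your own reads.

1. Look for your 3′ adapter in a raw sample and plot where it begins. If there is hardly any and nearly all reads align, use ordinary alignment and skip to step 7.
2. If adapter is frequent, trim it or use prefix matching. For the latter, save the exact whole-read matches, drop the last base of the other reads, and repeat.
3. Try stopping at 14–16 nt. A k-base sequence has about 2G/4^k chance hits in G bases, or about 0.03 at 14 nt for your genome. Keep the lengths where real reads clearly outmap shuffled ones.
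4. Tally 5′ positions separately for each strand and matched length. Split a read with n locations into weights of 1/n, and keep another tally of unique hits.
5. Assign a short insert length only where recognizable adapter comes next. Sequencing errors also end matches. If too few bases remain to tell, retain the position without an insert length.
6. Inspect each gene's peaks by length before combining counts, and favor peaks supported by unique reads at trusted lengths.
7. Subtract the main 5′ coordinate from the coordinate of the start codon's first base, reversing the sign on the minus strand.

Build your histogram from those distances, with one value per gene.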